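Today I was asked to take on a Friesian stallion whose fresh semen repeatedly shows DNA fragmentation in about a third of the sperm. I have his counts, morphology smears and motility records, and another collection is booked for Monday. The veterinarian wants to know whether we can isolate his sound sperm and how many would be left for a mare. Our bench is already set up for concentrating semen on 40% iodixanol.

Our existing setup would give me back almost everything I loaded, because even dead and fragmented sperm float on 40%. I can keep it as a floor, but the sorting must happen at 30% (1.163 g/ml), where intact cells mostly go up and damaged cells go down.

On Monday I will combine 0.5 ml of gel-free semen with 0.5 ml of warm extender, then add 1 ml of 60% stock. That sits on 2 ml of 40%, capped with 2 ml of 20%. The spin is 1,000 × g at room temperature for 20 minutes. Once I have skimmed off the mostly misshapen surface sperm, I want the band where 20% meets 30%.

With his level of damage, I should budget on keeping only about a fifth, so I will raise low-dose deep intrauterine insemination with the veterinarian. Band volume times concentration will give the actual number. I will also check fragmentation and viability in each band against the raw sample. I cannot promise pregnancies or whole-ejaculate processing, since neither has been tested.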